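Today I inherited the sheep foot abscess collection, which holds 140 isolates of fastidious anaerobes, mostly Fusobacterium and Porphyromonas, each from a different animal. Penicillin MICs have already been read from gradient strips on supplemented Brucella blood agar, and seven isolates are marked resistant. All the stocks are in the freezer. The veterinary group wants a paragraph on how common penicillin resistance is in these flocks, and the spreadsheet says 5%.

I should retest the 133 apparently susceptible isolates by agar dilution before writing that paragraph. In organisms like these, strips tend to put penicillin MICs too low, and they can miss something like half of the resistance. Any missed isolates are sitting in my susceptible column, so checking only the seven would never find them. A confidence interval would not help either, since it covers sampling error alone.

I will run the whole collection if I can. Otherwise I will take the seven plus a random draw from the 133.

I need Brucella agar with 5% sheep blood, hemin and vitamin K, containing doubling dilutions of penicillin on both sides of the breakpoint. Each spot gets about 100,000 colony-forming units, and each run gets reference strains and drug-free plates. I will read after 48 hours of anaerobic incubation, going longer only if the drug-free growth is poor. One breakpoint will serve for both methods.

Then I will compare the paired results. I want at least 90% of MICs within one doubling dilution and at least 90% of categories matching, and I will note which disagreements merely straddle the breakpoint. The very major error rate is the number falsely susceptible by strip divided by the number resistant by agar dilution, with a target of at most 3%. Dividing by all 140 would flatter the strips.

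The paragraph gets the agar dilution rate. If I sample, that is p + (1 − p)q, where p is the fraction of the collection that was strip-resistant and confirmed, and q is the fraction of retested susceptible isolates that prove resistant.

Could I just double the 5%? No, because evidence on the size of the bias is thin, and it may differ by genus. Until my plates are read, I will tell the vets that 5% is probably an underestimate.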